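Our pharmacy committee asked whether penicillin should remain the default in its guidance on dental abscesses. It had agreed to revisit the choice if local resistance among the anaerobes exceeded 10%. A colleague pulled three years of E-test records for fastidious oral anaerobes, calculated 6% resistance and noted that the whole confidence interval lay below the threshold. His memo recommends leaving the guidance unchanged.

These records cannot yet support that recommendation. E-tests tend to understate penicillin MICs in such organisms, a bias the interval ignores. Missing roughly half of the resistance is plausible and would put the rate over the committee's threshold, although that proportion is too uncertain to serve as a correction. He should have all strip-susceptible isolates, or a random sample, retested by agar dilution at the same breakpoint. The figure to compare with 10% is p + (1 − p)q, where p is the confirmed strip-resistant fraction and q is the fraction of retested susceptibles proving resistant.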